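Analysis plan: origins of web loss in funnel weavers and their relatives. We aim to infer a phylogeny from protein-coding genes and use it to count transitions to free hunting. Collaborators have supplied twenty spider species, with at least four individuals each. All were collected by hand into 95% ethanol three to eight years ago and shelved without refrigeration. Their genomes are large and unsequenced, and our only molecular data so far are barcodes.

Specimens preserved this way lose water quickly, which probably protects enough RNA for overlapping fragments to be assembled years later. We will therefore attempt transcriptomes first. Defaulting to DNA would restrict us to baited loci or spend most reads outside genes, and recollection would take seasons.

After retaining vouchers, we will blot one whole spider per species, grind it over liquid nitrogen, and extract with 900 µl TRIzol and 8 µl glycogen, scaled for size. Extracts with the best Bioanalyzer size distributions will undergo low-input cDNA amplification, Nextera XT preparation, 500–700 bp selection and 250 bp paired-end sequencing.

Trinity assemblies will be clustered at 90% identity and cleared of prey and microbes. Predicted proteins will be assigned to arachnid orthologs with HaMStR and checked with OMA. Alignments must reach 200 amino acids and be at least half complete.

We provisionally expect several thousand shared genes and nearly 90% BUSCO recovery, some of it fragmentary. Because extraction success is uncertain, a pilot will include our oldest material. Only repeatedly unsuccessful species will move to DNA or fresh specimens.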